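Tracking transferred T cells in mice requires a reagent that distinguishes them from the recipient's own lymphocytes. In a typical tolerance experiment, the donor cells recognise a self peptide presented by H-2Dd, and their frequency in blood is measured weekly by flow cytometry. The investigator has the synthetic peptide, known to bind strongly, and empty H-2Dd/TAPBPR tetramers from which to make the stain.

Load the tetramers overnight at 4 °C, using peptide in tenfold molar excess over MHC monomer. Then wash them and confirm by SDS-PAGE that the 45–50 kDa TAPBPR band, visible in a no-peptide control, has disappeared. If it lingers, load longer and verify binding.

Strong affinity does not make an hour sufficient. TAPBPR holds the groove open and leaves H-2Dd slowly, while washing clears only what has already left. Stopping early raises the staining EC50 around 2.5-fold. Few data support that factor, so titrate your own reagent.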